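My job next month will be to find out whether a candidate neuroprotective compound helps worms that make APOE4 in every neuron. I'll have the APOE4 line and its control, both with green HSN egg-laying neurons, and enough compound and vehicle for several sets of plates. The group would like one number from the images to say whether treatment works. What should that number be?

Above all, I need to check any image score against bagging, the hatching of larvae inside the mother, in fertile worms. That means both strains with and without compound. The treated control matters because an intervention can change appearance alone: deleting ptl-1 makes somata look bigger and fainter without adding bagging. So I won't default to soma area.

My best candidate is the fraction with bent axons between soma and vulva. These look like wiring mistakes, but build up during adulthood and follow bagging across APOE4 and ptl-1 genotypes. Whether they follow a drug response is mine to test.

I'll sterilize all imaging groups and photograph about 80–100 each on adult day 3, strictly side-on, then score coded files. One ventral run or a simple right angle passes. An extra roughly 90° turn, an odd roughly 45° stretch or an anterior hook fails. I'll compare fractions by chi-squared test.

Blebs, beads and missing processes or cells get their own tally. APOE4 dims GFP, so absences need independent confirmation, and I'll try differential interference contrast first. I'll offer a number only if it orders the four groups as bagging does.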